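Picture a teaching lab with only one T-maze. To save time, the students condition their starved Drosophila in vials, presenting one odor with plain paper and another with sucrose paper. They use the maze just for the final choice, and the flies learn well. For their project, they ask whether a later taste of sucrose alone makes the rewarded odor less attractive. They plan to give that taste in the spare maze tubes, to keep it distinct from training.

I would change one thing in that plan. Give the sucrose in fresh agar vials like the flies' housing, with no odor added. Sugar in maze tubes leaves the memory intact, so the students could do everything else perfectly and wrongly decide that extra reward has no effect.

You may object that these flies were trained in vials. That's fine, because vial exposure weakens their memory too. Matching or mismatching the training place doesn't decide the outcome. And please don't mark the new vials with a third scent to make them distinctive, because a novel odor protects the original memory.

Now let's walk through the day. Keep the flies at about 23°C and 60% humidity. Before and after training, house them in 25 ml vials with 3 ml of 1% agar and a filter paper strip. Line clean matching vials with paper coated in dried sucrose, the same sugar used for training. Line control vials with plain paper.

Three hours after training, tip the flies in for five minutes. Move the groups in parallel, and alternate which goes first between runs. Put them back on sugar-free agar, then test in the maze 6 or 27 hours after training.

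Subtract the flies choosing the unrewarded odor from those choosing the rewarded one, and divide by the total. Average two sets trained with opposite odors to get one replicate, and gather at least ten per condition. Make sure the controls still remember.

Could the flies just be full? Give another group ordinary food for five minutes, and another sucrose three hours before training. Neither score should fall. If the main sucrose group's score doesn't fall either, inspect the container and hunt for stray odors.

Finally, report reduced expression of memory, since a learned neural response can survive. This knowledge comes from one laboratory and covers sucrose over roughly a day. Why vials work is unknown, so test any replacement container against them.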